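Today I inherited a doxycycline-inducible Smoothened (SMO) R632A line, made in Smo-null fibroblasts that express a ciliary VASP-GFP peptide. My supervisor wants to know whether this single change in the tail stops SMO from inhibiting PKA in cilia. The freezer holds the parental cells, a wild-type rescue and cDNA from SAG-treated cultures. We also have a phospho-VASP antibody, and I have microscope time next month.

Running Gli1 qPCR on that cDNA would be quick, but it cannot answer the question. Even the triple mutant W622A/R632A/R633A, which fails to induce Gli1, can still push ciliary phospho-VASP down. My single mutant could easily do likewise, so I need both measurements.

I also need an A635S line. That change is meant to let PKA phosphorylate the pseudosubstrate and let go, and it weakens suppression, though perhaps not to the parental level. Reports from different groups do not all agree, so I must see that happen in our cells first.

I will give all four lines 100 nM SAG for 24 hours and 100 nM forskolin for 15 minutes, adjusting forskolin to a midrange response that H89 blocks. Then I will divide background-corrected ciliary phospho-VASP by corrected GFP, and collect RNA from sister wells. Ciliary SMO levels must match, or excess protein could mask a modest defect.

If the ratio is low and Gli1 stays off, I will report exactly that, without claiming that PKA binding is normal.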